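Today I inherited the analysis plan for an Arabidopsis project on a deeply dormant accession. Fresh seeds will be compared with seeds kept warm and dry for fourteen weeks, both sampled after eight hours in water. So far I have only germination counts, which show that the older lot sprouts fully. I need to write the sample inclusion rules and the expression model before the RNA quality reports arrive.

My habit is to exclude RNA Integrity Numbers (RINs) below 7 and fit RIN as a covariate. Both could backfire. Warm storage can lower RIN by roughly two units without harming germination, and the deficit can outlast early imbibition. Exclusion could therefore eliminate one treatment, while the covariate could absorb the dormancy effect.

I will provisionally admit values near 6, request one tolerant library protocol, and record RIN as confounded with treatment. Since I am borrowing this expectation from rice, trial extractions of both lots together will set the final threshold.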